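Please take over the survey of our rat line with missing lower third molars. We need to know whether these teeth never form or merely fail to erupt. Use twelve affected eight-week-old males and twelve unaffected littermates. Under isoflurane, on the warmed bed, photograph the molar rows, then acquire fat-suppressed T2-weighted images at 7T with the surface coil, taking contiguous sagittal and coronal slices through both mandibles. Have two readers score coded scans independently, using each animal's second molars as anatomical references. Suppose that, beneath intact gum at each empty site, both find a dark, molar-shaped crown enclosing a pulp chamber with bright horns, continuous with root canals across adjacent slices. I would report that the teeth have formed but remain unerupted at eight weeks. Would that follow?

Enamel and dentine give almost no signal on a conventional T2-weighted scan, so I start by asking whether a tooth could be distinguished from other dark material. Cortical bone, air and susceptibility artefacts can all look black, and a dark patch alone would prove little. Here, though, the finding includes bright, water-rich tissue shaped into a chamber, horns and root canals inside a molar-shaped shell. That is positive anatomical evidence of a tooth.

Could the bright signal come from something else? Fatty marrow should be suppressed, while red marrow, a cyst or the mandibular canal could remain bright. None of those should reproduce pulp horns joined to root canals within a crown. Partial volume effects matter in a tooth only roughly two millimetres across, but continuity through adjacent slices, with two imaging planes available, makes a chance resemblance unlikely. Poor resolution would more readily obscure this pattern than create it.

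I also consider whether the pulp could belong to another tooth. The rat incisor runs back beneath the molars, but it has one long, curved pulp cavity without a molar crown or separate roots. The second molar is identified in each animal as a reference, so it is unlikely to be counted twice. Roots left after an erupted tooth broke would lack the complete crown you describe, and a shed tooth would leave a healing socket without organised pulp.

Timing seems sound as well. Rat third molars usually erupt at roughly five weeks, and the unaffected littermates show what to expect at eight in this background. Intact gum over the crown establishes that it has not emerged. The scans cannot distinguish permanent failure from delay, but your wording claims neither.

I would go ahead as planned and, given those findings, report that the teeth have formed but remain unerupted at eight weeks in the animals examined. I am confident that the risk of mistaking another structure for such a complete tooth is small.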